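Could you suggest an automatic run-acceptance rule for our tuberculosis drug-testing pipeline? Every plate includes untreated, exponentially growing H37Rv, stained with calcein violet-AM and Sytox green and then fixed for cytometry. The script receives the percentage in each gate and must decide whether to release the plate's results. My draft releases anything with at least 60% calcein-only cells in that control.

A lenient cutoff is the usual allowance for poor loading and fixation losses, but those losses are small, so yours would pass ageing cultures and faulty gates. Build the rule around roughly 90–95% calcein-only and 0–5% Sytox-only. Draw the template's Sytox limit around the whole live cluster in dual-stained, untreated cells, since limits from unstained cells can exclude healthy ones. Hold plates falling clearly below 90% for a review of gating and culture age. This range reflects one laboratory's conditions, so finalise the tolerance using your own young cultures.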